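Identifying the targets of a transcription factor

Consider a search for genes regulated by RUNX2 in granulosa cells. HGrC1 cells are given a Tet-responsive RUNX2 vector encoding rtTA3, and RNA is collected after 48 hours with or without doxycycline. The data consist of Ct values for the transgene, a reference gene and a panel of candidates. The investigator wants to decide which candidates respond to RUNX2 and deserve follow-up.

A quick comparison of treated and untreated wells could discard real targets, because both groups probably contain abundant RUNX2. HGrC1 expresses tTA as part of its Tet-Off immortalization machinery. This protein drives the vector without doxycycline, and rtTA3 replaces it when the drug arrives. A target could thus be fully stimulated in both groups.

Establish the contrast before ranking candidates. Calculate ΔCt as transgene Ct minus reference Ct, then induction as 2^(untreated ΔCt − treated ΔCt). A value near one with plentiful baseline transcript means that the experiment has not tested RUNX2 dependence. Little induction is expected on mechanistic grounds, but these measurements must decide. Confirm tTA by showing that doxycycline suppresses an rtTA-free Tet reporter in parental cells.

Genes that do change also need care. Doxycycline may turn down the immortalizing genes, so check growth and candidate expression in treated parental cells.

If the vector is constitutively active, identify targets by comparing several RUNX2 clones with identically selected fluorescent-protein-only clones. To find early responses, use transient transfection or a cumate switch.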